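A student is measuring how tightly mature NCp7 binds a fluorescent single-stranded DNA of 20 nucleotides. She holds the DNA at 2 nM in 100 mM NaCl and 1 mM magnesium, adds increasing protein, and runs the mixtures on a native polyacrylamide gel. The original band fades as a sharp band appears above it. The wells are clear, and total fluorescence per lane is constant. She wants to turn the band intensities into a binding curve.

Gel mobility reflects a balance between a molecule's charge and the resistance it meets in the matrix. A basic protein neutralizes charge and adds bulk, and both effects slow DNA. Acceleration requires a reduction in coil size large enough to outweigh them. That happens when near-saturating NCp7 gathers up dilute single-stranded circles thousands of nucleotides long in the presence of magnesium.

This probe has only 20 nucleotides. It accommodates a few proteins and has no large coil to collapse. Only the slowing effects remain, so the usual reading is correct: the upper band is bound DNA and the original band is free DNA.

Let B and F be their background-corrected intensities. Because signal is conserved and each is proportional to the amount of DNA, the bound fraction is f = B/(B + F).

For a single binding event, Kd = P × F/B, where P is free protein. Rearranging gives f = P/(Kd + P). She can substitute total protein when it greatly exceeds 2 nM, fit the curve, and report an apparent Kd, since binding sites may overlap.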